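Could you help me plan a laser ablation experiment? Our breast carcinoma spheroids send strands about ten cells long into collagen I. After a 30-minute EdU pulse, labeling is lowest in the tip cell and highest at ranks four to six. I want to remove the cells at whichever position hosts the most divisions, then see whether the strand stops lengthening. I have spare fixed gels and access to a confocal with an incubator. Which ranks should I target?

Most people would aim at the EdU peak, but cells can replicate DNA at the rear and swap forward during G2. Your poorly labeled leaders could therefore divide most. Two-color FUCCI can hide this by pooling S with G2.

Before ablating, stain your spare gels. At each rank, divide the G2 count (cytoplasmic cyclin B1, no phospho-histone H3) by the EdU-positive count. A tipward rise suggests drift. Choose targets by the phospho-histone H3-positive fraction. Results differ between labs, so confirm your choice by filming divisions per cell-hour at each rank.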